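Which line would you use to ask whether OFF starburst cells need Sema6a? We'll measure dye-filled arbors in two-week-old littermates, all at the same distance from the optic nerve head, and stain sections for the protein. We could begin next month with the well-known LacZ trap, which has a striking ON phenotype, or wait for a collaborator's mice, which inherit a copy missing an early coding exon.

The usual worry is that arbor size varies across the retina, but your fixed sampling distance handles that. I'm more interested in the difference between crippling something and removing it, because a small remainder can have an outsized effect. Irradiated soil, for example, can harbour a few living bacteria, which may multiply and be counted as the strain added later.

In the trap, the survivors would be transcripts that splice around the cassette. They probably provide enough function for OFF cells, though too little for ON cells. You would see normal OFF arbors and wrongly answer no.

Wait for the germline deletion. The trap's striking phenotype doesn't make it a null, and complete loss leaves juvenile OFF arbors at a little over half their normal area. Intercross heterozygotes, allowing about 40 pups for six nulls and six wild types, and verify protein loss with a validated antibody on a western blot. If wild-type OFF cells fail to stain, image whole cells and consult developmental single-cell sequencing before calling them Sema6a-negative.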